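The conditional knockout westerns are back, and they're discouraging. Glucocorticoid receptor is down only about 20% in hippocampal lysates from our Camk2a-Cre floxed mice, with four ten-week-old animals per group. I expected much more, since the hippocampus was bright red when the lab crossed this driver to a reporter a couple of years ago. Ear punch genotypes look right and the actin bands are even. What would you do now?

I'd stain sections for GR before giving up on these mice. Most likely the knockout is working and the lysate is hiding it, because glia, interneurons and vascular cells all express GR and are spared by Camk2a-Cre. Perfuse two or three mice per genotype, co-stain for GR and NeuN, and compare CA1, CA3 and dentate gyrus at identical settings. If pyramidal nuclei are blank while neighboring glia stay positive, count the GR-negative neurons as your validation and carry on.

A mosaic pyramidal layer would point to the next possibility, incomplete recombination. Reporters often recombine more readily than floxed genes, and some Camk2a drivers start around three weeks and favor CA1. In that case, try animals at 14 to 16 weeks and microdissect CA1 for westerns.

If neuronal GR looks untouched, run a PCR for the recombined allele on hippocampal DNA. No product suggests the driver has weakened, so repeat the reporter cross. Strong recombination with persistent staining suggests a nonspecific antibody or truncated protein, so check the epitope against the deleted exon.

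Run that PCR on your ear DNA too. Camk2a-Cre can recombine in the male germline, leaving controls with a null allele that shrinks the difference, so pass Cre through the mothers. Should the driver prove inadequate, use fresh stock or inject AAV-CaMKII-Cre into floxed adults.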